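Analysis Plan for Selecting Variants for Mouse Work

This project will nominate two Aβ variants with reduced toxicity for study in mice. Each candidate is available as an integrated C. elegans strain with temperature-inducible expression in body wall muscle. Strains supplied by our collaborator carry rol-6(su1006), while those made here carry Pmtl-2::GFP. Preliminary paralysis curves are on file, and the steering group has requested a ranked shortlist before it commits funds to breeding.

Every candidate will be judged against a wild-type Aβ reference with its own marker and the same temperature-sensitive smg-1 background. Despite their abnormal gait, Rollers become paralyzed later than intestinal GFP strains bearing the same construct. A ranking of raw times would favor our collaborator's strains, and a single Roller control could hide a useful GFP candidate. Preliminary curves without a concurrent matched reference will therefore be excluded. Controls that carry only the marker do not qualify, since they cannot show when Aβ causes paralysis.

**Scheduling.** We will pilot each marker separately, transferring synchronized third-stage larvae from 16°C to 25°C. Observations at two-hour intervals will start between 12 and 18 hours after transfer, at the early end for GFP strains.

**Replication.** The assay will be performed at least three times, with three populations per genotype that together exceed 100 animals.

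**Ranking.** From plots of the unparalyzed fraction over time, we will obtain T50, the time to 50% paralysis. The effect in each run will be:

Effect = T50(candidate) − T50(reference with the same marker)

Candidates will be ordered provisionally by mean effect, with the spread across runs reported.

**Expression.** Aβ will be immunoblotted roughly 24 hours after transfer. Whole-lane signal, including monomer and oligomers, will be normalized to loading. A delay accompanied by reduced expression will not by itself justify nomination.

**Confirmation.** Where feasible, leading candidates will be retested in an independent test and reference pair carrying the other marker. The effect must retain its direction, although absolute times may change.

**Limitations.** The marker effect is unexplained and has been seen in only a few strains from one laboratory, so transgene dose or insertion site may play a part. We will report the Roller minus GFP difference between our two references, which we expect to be positive. It will not be used to adjust any candidate.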